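When does a stain stop being evidence for the thing it names?

A fungal transcription factor can be followed by fusing it to green fluorescent protein. The tag is tougher than the factor, so nuclei keep glowing while the factor is destroyed. A blot separating whole fusion from loose tag exposes the difference.

Mouse nerve endings attacked by anti-GM1 antibody and complement can break up internally, yet their neurofilament fragments still stain. Counting stained endings makes damaged ones look preserved, so their continuity must be scored.

Both signals have parted company with what they represent.

**Exercise**

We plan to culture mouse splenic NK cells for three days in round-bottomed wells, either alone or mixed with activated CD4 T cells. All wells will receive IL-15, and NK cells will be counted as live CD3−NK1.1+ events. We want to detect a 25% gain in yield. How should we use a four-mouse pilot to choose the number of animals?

**Solution.** Identity is being read from one molecule after days in which it could leave its owner. Such signals overstate their source. CD3 corresponds to the tag or fragment, although here it may move to a neighbour. Any NK cell receiving it would be discarded, in mixed wells only. The pilot could understate the gain and distort its variance, and extra mice cannot cure bias.

Human NK cells do acquire CD3 from activated CD4 T cells, and also stain dimly for CD4. In mice, treat this as a suspicion to test. Label the pilot's NK cells with CFSE before mixing, including controls. Count live, dye-positive NK1.1+ singlets, allowing for dye dilution, and retain those with dim CD3 or CD4. If strict gating is safe, it should give the same count. Calculate animal numbers from the within-mouse differences in the inclusive counts.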